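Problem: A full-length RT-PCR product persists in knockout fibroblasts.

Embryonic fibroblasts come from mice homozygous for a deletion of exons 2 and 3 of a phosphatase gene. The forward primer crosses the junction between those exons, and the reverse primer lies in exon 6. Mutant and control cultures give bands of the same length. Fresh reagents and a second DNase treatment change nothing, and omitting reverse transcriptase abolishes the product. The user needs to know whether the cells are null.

Search the genome with the gene's spliced mRNA for intronless copies before rejecting the cells. Cover alternative assemblies and the introns of unrelated genes. These retrocopies derive from processed mRNA, so they can preserve even a junction primer's site. Their transcripts survive both the knockout and DNase, and amplify only after reverse transcription, just as the real message does.

If a copy turns up, align it with the parent and choose an enzyme that cleaves the parental amplicon alone. Compare treated and untreated products from both cultures, alongside a pure parental digestion control.

If only control cultures yield fragments, the mutants lack the intact transcript. Confirm the remaining band's origin by sequencing several clones and matching them to genomic loci, since heteroduplexes also resist cleavage and more than one copy may be present.

If mutants yield fragments or parental sequence, look for mixed cultures, other contamination, mistaken genotypes or an incomplete deletion.

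Before calling the cells null, use primers in exons 1 and 6 to look for a shortened parental message.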